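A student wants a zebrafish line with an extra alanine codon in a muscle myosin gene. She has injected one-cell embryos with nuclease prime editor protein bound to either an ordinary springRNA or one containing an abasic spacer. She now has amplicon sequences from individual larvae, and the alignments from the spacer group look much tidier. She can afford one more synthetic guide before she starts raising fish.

**1. Which purchase would do most to increase exact insertions?**

She should buy a pegRNA with a short homology arm. Its extension should run from the scaffold through about 13 nt of homology template, the codon's reverse complement, and a primer-binding site of 10–13 nt. She can expect a severalfold improvement, probably because the copied arm anneals to the far side of the break. A springRNA depends on end joining, which is often inaccurate.

**2. Why are the tidier alignments insufficient grounds for keeping the spacer guide?**

The spacer stops the editor from copying scaffold, but in embryos the prevented errors do not detectably become exact alleles, as they can in human cultures. If total edited reads halve while exact reads stay constant, precision doubles and she has gained nothing to breed from.

**3. How should she make the final choice?**

She should sequence about ten embryos per guide individually and compare yield, meaning exact reads over all reads. Testing her own target matters because the evidence spans few loci and leaves room for a small spacer benefit.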